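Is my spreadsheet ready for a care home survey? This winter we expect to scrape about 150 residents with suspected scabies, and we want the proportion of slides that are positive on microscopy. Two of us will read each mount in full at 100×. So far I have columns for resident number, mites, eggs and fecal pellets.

Add one column for mite fragments and another for eggshell fragments, and practise on reference photographs before starting. The first takes isolated legs and partial bodies, with or without mouthparts. The second takes V-shaped shells, boat-shaped halves, and slivers or scraps you both accept.

The blade and normal hatching often leave nothing intact, so your present sheet could lose up to roughly a third of positives despite complete reading. That estimate is weakly established, so check it yourselves by reporting the fraction of slides positive under all five headings beside the fraction under your original three.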